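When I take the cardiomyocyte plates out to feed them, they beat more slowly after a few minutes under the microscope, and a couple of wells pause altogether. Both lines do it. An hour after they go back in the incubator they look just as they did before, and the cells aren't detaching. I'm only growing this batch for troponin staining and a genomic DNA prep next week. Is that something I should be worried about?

No, that's normal. Beating rate is very sensitive to temperature, and a plate cools by several degrees within minutes on an unheated stage, enough to make some wells pause. The medium also turns more alkaline as it loses CO2, which can contribute. Both lines doing it and recovering fully is just what you'd expect from healthy cells, and it won't affect your troponin staining or genomic DNA.

Keep feeding as usual. If you'd like to see less slowing, a few habits help:

- Warm the medium you need to 37 °C before feeding.
- Take out one plate at a time, and aim to have it back within five to ten minutes.
- Check the beating first, before changing the medium, since a feed can itself cause a temporary pause.

The cells don't need to be beating when you fix or harvest them, so go ahead next week as planned.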